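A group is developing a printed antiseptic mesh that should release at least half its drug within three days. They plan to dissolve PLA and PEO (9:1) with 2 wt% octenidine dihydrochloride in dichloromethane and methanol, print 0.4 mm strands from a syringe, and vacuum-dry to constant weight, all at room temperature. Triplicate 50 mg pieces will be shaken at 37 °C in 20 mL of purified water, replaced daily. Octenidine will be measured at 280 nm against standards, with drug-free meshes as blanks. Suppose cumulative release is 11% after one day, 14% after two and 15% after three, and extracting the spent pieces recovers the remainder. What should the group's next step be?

Each 50 mg piece contains about 1 mg of octenidine. The daily releases are therefore roughly 110, 30 and 10 micrograms, against a target of 500 in total. The curve is flattening so quickly that waiting longer would not close the gap.

A plateau could reflect saturation of the medium, but even complete release would give only 50 micrograms per millilitre, far below this salt's solubility in water. The water is replaced daily and contains no buffer salts to precipitate the drug. Octenidine could stick to the vessels or degrade, but extraction finds the missing 85% in the pieces. That mass balance also argues against a large calibration error, while drug-free blanks account for absorbance from leached polymer. The last reading is small and may be imprecise, though not by enough to matter.

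Processing offers no better explanation. Nothing was heated, and drying to constant weight makes substantial solvent retention unlikely. I therefore read the low release as a real property of the mesh.

The composition suggests why. PLA is glassy at 37 °C, absorbs little water and barely degrades in three days. At one part in ten, PEO probably forms mostly isolated domains, so water removes drug near the surface but has few routes into a 0.4 mm strand. That would produce this small burst and stall, although the mechanism remains an inference.

Thinner strands would expose more surface, but more than tripling release that way would demand much finer printing. Adding drug might raise the dose without adequately raising the fraction released. More PEO addresses the likely barrier directly, by creating connected channels as it dissolves.

The group should reformulate with more PEO, starting at about 7:3 PLA to PEO, and repeat the same release test with loading and strand diameter unchanged. They should check that the soaked mesh remains strong enough to handle. I am very confident that the shortfall is real, and moderately confident that this first adjustment will reach half.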